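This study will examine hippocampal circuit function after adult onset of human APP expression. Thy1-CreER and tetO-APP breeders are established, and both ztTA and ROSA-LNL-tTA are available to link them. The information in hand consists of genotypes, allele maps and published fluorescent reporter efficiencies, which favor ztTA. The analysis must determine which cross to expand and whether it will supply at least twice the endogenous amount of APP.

A projection from reporter efficiency would rank ztTA first, although it may yield no detectable APP transgene with this driver. One failed step can abolish expression, so we will not scale output between converters. We will start with ROSA-LNL-tTA, expecting two to three times endogenous APP. That default rests on one laboratory's experience and will be checked before expansion.

We will breed about four mice per group: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. At eight weeks, treated mice will receive 180 mg/kg intraperitoneally for five consecutive days. Tolerability will be piloted first because this regimen can kill.

Two weeks later, hippocampal and cortical lysates will be probed with 6E10 beside a known positive. Total APP will be measured with Y188 against standards spanning 0.5–4 times endogenous. Fold expression equals each APP/GAPDH ratio divided by the nontransgenic mean ratio, with 1 meaning nothing added.

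Expansion requires at least twofold hippocampal expression and acceptable leak in untreated triples. Absent expression will prompt assays of stop-cassette excision and tTA transcripts.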